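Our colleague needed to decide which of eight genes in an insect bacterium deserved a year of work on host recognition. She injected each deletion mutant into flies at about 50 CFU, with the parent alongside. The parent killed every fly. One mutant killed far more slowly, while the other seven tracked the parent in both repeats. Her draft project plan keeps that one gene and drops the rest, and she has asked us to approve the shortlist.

The retained gene is a reasonable choice, but the seven exclusions are premature. Fifty cells sounds gentle, yet a dose that leaves no survivors may let a partly impaired strain kill on schedule. Finding one badly impaired mutant does not validate the other negatives. The shortlist could therefore omit every gene with a moderate role.

Before dropping anything, she should reduce the parent inoculum by successive factors of three to find where 90–95% of flies die. She should retest the panel there and threefold higher, with over 50 flies per group, for about four days. Each mutant needs a log-rank comparison against the same day's parent at the same dose, plus a record of death times and final survival. Plate counts must match, since a small shortfall could put the wrong gene on the list.

She can then rank the genes. Attenuation at both doses suggests a larger role, and attenuation only at the lower dose suggests a smaller one. New candidates need independent cultures and, ideally, complementation. Those matching the parent at both doses can reasonably wait.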